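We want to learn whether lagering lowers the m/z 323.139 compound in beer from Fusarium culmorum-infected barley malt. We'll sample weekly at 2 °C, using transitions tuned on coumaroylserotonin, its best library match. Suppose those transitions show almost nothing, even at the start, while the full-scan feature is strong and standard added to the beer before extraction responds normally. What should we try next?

Most people would blame extraction losses or suppression, but a normal response from the added standard would show that your method can see coumaroylserotonin in beer.

I would question the link between feature and name, which rests on equal mass and a general resemblance. Distinct species can coincide on a measurement, and the one everybody expects then gets the credit. In selections for self-cleaving DNA, intact strands can fold tightly and run at the position of the cut product, so a convincing band may contain no cleaved molecules.

Your 323.139 feature corresponds to that band. An amide with one oxygen relocated has the same mass and can share much of the spectrum, yet lack the fragment you monitor. Concentrating the extract would waste effort, and the empty traces would understate how much marker survives storage.

Record the beer compound's own fragments next. In this kind of beer, expect cinnamoyl at 131.050 where the standard gives coumaroyl at 147.044. The accompanying neutral loss of 192.090 puts the extra oxygen on the amine half. If your sample agrees, switch to 323.1 → 131.05, optimize it on the starting beer, and confirm that it coelutes with the full-scan feature and apart from the spike. Follow lagering as a response relative to week zero, and call the compound a putative oxygenated cinnamoyl-serotonin derivative.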